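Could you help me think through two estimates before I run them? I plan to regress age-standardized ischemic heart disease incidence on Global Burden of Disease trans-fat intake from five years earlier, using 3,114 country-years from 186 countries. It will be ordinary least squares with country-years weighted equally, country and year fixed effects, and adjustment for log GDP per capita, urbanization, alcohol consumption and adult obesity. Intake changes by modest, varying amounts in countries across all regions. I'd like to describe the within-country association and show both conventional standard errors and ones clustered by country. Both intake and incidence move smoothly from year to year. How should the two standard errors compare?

I start with what the coefficient responds to. After the fixed effects and covariates are removed, it reflects whether a country's departures from the common intake trend line up with its later departures in incidence. There are about 17 observations per country, and because both series are smooth, those departures will come in long runs. Country effects remove the average level but leave that persistence.

If intake had no relation to incidence at all, I would still expect two slowly drifting series to line up by chance in many countries. The conventional standard error treats each year as fresh evidence, so it would too often declare those alignments significant. Clustering allows errors within a country to be correlated. If 17 years contain only about one to four independent pieces of information, the conventional error is too small by roughly the square root of 17/4 to 17, or about two to four times.

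I also wonder whether one country with unusual trends could supply the whole association, which would make the clustered error unreliable too. It would need a large share of the remaining intake variation or an extraordinary incidence trend. Here each country contributes about half a percent of the rows, population gives it no extra weight, and intake changes are modest and spread across regions. That makes dominance unlikely, and 186 clusters should be ample. Dropping each country in turn would be an easy confirmation.

I therefore expect the same coefficient from both fits, with a clustered standard error that is clearly larger, roughly two to four times the conventional one. I would base the interval and any significance claim on the clustered error, show the conventional one only for comparison, and describe the result as an adjusted within-country association between modeled intake and later incidence.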